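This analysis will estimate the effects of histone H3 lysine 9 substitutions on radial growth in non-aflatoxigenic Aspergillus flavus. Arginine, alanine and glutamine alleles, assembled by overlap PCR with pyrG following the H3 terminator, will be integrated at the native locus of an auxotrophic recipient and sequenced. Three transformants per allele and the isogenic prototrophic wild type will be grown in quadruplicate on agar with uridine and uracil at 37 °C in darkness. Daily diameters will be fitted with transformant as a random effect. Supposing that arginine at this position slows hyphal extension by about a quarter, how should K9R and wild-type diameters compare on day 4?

On day 4, K9R colonies should be about three quarters of the wild-type diameter. After a short germination lag, diameter increases almost linearly, so slower extension translates nearly proportionally into colony size. For illustration, a 60 mm wild-type colony would correspond to roughly 45 mm for K9R, or slightly more because the inoculum spot contributes equally to both.

The mutants also differ from the wild type in carrying pyrG beside H3. To distort the comparison, the marker would have to leave them short of pyrimidines or disturb local gene expression enough to slow growth. Position-dependent pyrG expression can limit growth on unsupplemented medium, but these plates supply uridine and uracil. The marker also follows the terminator, leaving the H3 promoter, transcript and termination signals intact. A growth effect approaching 25% from that arrangement is unlikely. The alanine and glutamine strains carry the same insertion, so near-normal growth of either would further support its neutrality, although slow growth of all three could simply reflect loss of the lysine.

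The comparison will therefore be read as the effect of the substitution. We will estimate the K9R to wild-type ratio of growth slopes with its confidence interval, treating the three transformants as independent isolates and their plates as replicates within them. We expect a ratio near 0.75, with day 4 diameters about 25% smaller in all three.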